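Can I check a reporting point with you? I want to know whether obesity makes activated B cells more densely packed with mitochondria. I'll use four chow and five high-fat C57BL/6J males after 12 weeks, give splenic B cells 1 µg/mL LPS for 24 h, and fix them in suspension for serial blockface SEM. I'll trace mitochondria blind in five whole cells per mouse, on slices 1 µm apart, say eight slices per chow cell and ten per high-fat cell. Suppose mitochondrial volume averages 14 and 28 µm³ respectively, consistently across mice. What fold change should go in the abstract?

I'll start with what the tracing measures. Summing mitochondrial areas and multiplying by slice spacing gives total mitochondrial volume per cell. That rises if mitochondria are packed more densely, but also if the cell simply grows. Your question is about packing, so I need the cell's volume as a denominator.

The slice counts give me a rough one. Whole cells spanning eight and ten slices at 1 µm spacing are about 8 and 10 µm across, and B cells fixed in suspension should be approximately spherical. Their volumes would then be about 270 and 520 µm³, a ratio of 1.95. Mitochondria would occupy about 5.2% of a chow cell and 5.3% of a high-fat cell. If obesity had no effect on packing at all, I would expect the larger cells to contain about 27 µm³ of mitochondria, almost exactly your 28. Consistency across mice and blind tracing can't separate those explanations.

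Could a real packing difference be hidden? Slice counts give only coarse diameters, and cubing magnifies the error, so a modest change remains possible. The nucleus also takes up much of a B cell. If the larger cells have proportionally more cytoplasm, their mitochondrial density within it could even be lower. I would trace cell and nuclear outlines in the same stacks, calculate mitochondrial volume as a fraction of both cell and cytoplasmic volume, and compare the mouse averages.

On these numbers, the fold change in packing density is roughly 1.0, so I wouldn't report a twofold increase in density. Once the outlines confirm the sizes, I would write that activated B cells from high-fat mice were about twice as large by volume and contained twice the mitochondrial volume, with little change in mitochondrial volume fraction. The directly measured fraction should supply the final number for the abstract.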